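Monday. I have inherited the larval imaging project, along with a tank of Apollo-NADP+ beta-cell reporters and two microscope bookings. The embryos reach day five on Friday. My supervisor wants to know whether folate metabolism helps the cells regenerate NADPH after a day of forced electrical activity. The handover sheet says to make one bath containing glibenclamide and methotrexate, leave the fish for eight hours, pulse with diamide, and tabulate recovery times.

The single bath is what catches my eye, because it puts methotrexate on the cells for the whole time they are adapting. A brief dose blocks folate cycling, but a long one can also inhibit NAD kinase. This sensor follows free NADP+, so synthesis matters as well as reduction. If stress normally enlarges the pool and I prevent that, I could see normal recovery and wrongly dismiss folate.

Could I cut everything to an hour? No, because the adaptation might not exist yet. I need two clocks.

I will start 20 µM glibenclamide eight hours before each fish's imaging slot, then add 50 µM methotrexate or vehicle with one hour to go. The inherited bath stays as a comparison arm. I also need unstressed fish with and without methotrexate, and stressed fish given 200 µM UK5099 for the last hour to show that I can detect slowing. At 10 to 15 fish per group I need more bookings, so Friday becomes a pilot to estimate the effect.

The recording is five minutes at rest, five in 10 mM diamide and ten washing out. Those timings come from microfluidic perfusion. I must see oxidation level off in my mount, and unstressed fish recover in around five minutes.

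My instinct says that losing an NADPH source should slow recovery, but here I should expect a similar half-time and a lower finish. I will fit each phase alone, leave the plateau free, and calculate r(20 min) − r(5 min) from the anisotropy. Half-time gets measured against each fish's own rebound.

I will also inspect raw baselines, compare how far and fast diamide pulls the signal down, and image the unresponsive variant, which should be flat.

A deficit confined to stressed fish given late methotrexate would support folate involvement. NAD kinase remains my inference until I measure the NADP pools.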